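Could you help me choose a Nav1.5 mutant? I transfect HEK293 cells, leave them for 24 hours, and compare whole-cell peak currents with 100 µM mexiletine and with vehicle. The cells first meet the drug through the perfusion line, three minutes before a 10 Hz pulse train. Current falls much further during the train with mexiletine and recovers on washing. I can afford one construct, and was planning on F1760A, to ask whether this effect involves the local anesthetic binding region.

Go ahead with F1760A. That choice becomes misleading when cells spend about a day in mexiletine and the question is why current is larger after washout. Such enhancement can survive F1760A, so it calls for Y1767A first. Your cells see the drug for only three minutes, and their current falls reversibly. You are measuring acute block, for which F1760 is the main determinant.

1. Record wild type and F1760A in parallel, holding at a voltage that gives full availability in both. Lower external sodium if large currents compromise voltage control.
2. Run the same train in each cell in vehicle, in mexiletine and after washing.
3. Divide the last peak of each train by the first to obtain R. Calculate use-dependent block as 1 − R(drug)/R(vehicle).
4. Compare that value between constructs across several independent transfections.

Expect much weaker use-dependent block in F1760A, which would support involvement of the local anesthetic site. Also compare drug-free inactivation and recovery, because a gating change can alter block without removing a drug contact.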